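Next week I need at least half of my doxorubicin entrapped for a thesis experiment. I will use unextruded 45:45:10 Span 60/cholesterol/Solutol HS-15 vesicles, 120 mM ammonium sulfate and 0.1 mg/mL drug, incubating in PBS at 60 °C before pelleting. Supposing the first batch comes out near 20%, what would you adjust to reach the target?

Most people would strengthen the ammonium sulfate or apply more heat. Expect nothing from going to 250 mM, and expect heat to hurt. Although rigid phospholipid liposomes generally need warming, your vesicles entrap less at 60 °C, probably because they become too leaky to keep a gradient.

Make two changes together. Cooling alone helps only slightly in PBS, while heating in Tris sacrifices about half of what you could get.

Pass the vesicles through a gel filtration column in 0.1 M Tris, pH 9.0, add your drug, and keep them at room temperature for sixty minutes. Set aside an unspun sample and pellet the rest at 4 °C. Dilute that sample and the supernatant equally in 1:1 isopropanol and Tris, read at 482 nm against matched standards, and take 100 × (1 − supernatant/total).

You should see about twice the unheated PBS value. For the thesis, include no-gradient and vesicle-free controls, because roughly a third registers in Tris without a gradient and could be bound or precipitated.

Start with room-temperature Tris next week, and expect measured entrapment to clear your target.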